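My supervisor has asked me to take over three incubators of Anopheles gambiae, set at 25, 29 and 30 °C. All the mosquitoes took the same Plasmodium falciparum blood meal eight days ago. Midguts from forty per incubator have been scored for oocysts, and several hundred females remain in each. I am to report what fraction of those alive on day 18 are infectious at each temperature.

Copying over the oocyst percentages would assume that established parasites are safe from heat, and they aren't. I expect nearly all carriers to become gland-positive eventually at 25 °C, fewer at 29 °C, and perhaps 14% at 30 °C. That last value has little replication behind it, so I'll measure mine.

I'll dissect twenty mosquitoes per incubator daily for sporozoites, continuing until the curves flatten. Each plateau divided by oocyst prevalence gives that temperature's conversion. My answer is then oocyst prevalence × conversion × the fraction of successful infections complete by day 18.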